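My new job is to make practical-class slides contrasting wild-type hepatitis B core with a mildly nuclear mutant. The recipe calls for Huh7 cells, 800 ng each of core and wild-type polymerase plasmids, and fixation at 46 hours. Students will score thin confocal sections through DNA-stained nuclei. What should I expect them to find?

Overlying cytoplasm could be mistaken for nuclear signal, but thin optical sections take care of that. I'm less comfortable with a supporting component being dosed as heavily as the subject. Flood cells with something and fine distinctions often vanish. A better cancer vaccine antigen can perform just like the original in a powerful vector, possibly because each cell makes more than enough of either.

Here the flood would be polymerase, which tends to keep core out in the cytoplasm. I can't say by how much, but the class might decide that the mutation does nothing.

I'll start under 1:5 instead, using 200 ng of polymerase plasmid to 1,400 ng of core plasmid, with a helper-free well beside it. Since wild type can be nuclear when young or sparse, I'll base the answer key on my own slides, matched for dose, time and antibody, after checking core levels on a Western.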